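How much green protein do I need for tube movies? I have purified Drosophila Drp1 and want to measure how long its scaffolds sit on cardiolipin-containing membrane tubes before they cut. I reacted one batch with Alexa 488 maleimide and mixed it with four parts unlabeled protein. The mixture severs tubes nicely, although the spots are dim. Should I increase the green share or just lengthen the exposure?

First test the labeled batch alone, because unlabeled protein could be doing all the cutting. Confirm that it stays on washed tubes. Alongside wild type, divide its GTPase rate with cardiolipin liposomes by its rate without, and reject a ratio near one.

In human isoform 3, Alexa 488 maleimide can essentially abolish stimulation, while BODIPY-FL iodoacetamide can preserve it but may cause aggregation. GFP impairs either end, though C-terminal mEGFP mixed 1:1 with unlabeled protein can work. Results differ between labs, so compare these probes yourself on the fly protein.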